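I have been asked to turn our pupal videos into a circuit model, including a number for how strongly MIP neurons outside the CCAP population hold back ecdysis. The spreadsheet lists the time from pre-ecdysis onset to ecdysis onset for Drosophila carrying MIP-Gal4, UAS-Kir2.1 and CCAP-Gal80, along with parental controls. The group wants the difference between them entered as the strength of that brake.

That difference belongs to the non-CCAP neurons only if the CCAP cells were really spared. CCAP-Gal80 leaves MIP-Gal4 partly active in abdominal neuromeres 1–4, in the very neurons that start ecdysis. Some Kir2.1 there should delay the switch, so I could be fitting an acceleration minus a delay and underestimating the brake. This bias is unmeasured, so I cannot simply subtract it. Even an early switch would not prove full protection.

Those cells also make both bursicon subunits, and Burs-Gal80 or Pburs-Gal80 does suppress MIP-Gal4 in them. Before fitting, I will request a cross with Pburs-Gal80, the narrower line, timed alongside CCAP-Gal80, no Gal80 and parental controls.

Because that preference rests on qualitative larval staining, I also need each Gal80 with MIP-Gal4 and UAS-mCD8-GFP, stained at pupal ecdysis. Spared cells should show CCAP without GFP, while the targets keep GFP.

The CCAP/MIP cells in neuromeres 8–9 lack bursicon and should stay silenced, so the model must count them among the manipulated neurons. Until I can read timing and staining together, the parameter stays provisional.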